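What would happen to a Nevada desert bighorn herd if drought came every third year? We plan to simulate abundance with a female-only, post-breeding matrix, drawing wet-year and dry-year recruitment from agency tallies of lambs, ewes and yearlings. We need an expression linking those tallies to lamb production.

Pool yearlings with ewes and weight yearling females twice whenever recorded yearlings persistently fall below expected lamb survivors. Suppose observers encounter A adult ewes, Y yearlings per sex and L lambs. Some yearlings probably get called ewes, diluting the usual ratio, but the total remains A + 2Y. Thus R = L/(A + 2Y), giving L = RA + 2RY. Using adults alone drops the second term. The identity requires equal yearling sexes and the survey's yearling share, and doesn't prove better forecasting. Simulate daughters as 0.5(RA + 2RY), and check against later abundance.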